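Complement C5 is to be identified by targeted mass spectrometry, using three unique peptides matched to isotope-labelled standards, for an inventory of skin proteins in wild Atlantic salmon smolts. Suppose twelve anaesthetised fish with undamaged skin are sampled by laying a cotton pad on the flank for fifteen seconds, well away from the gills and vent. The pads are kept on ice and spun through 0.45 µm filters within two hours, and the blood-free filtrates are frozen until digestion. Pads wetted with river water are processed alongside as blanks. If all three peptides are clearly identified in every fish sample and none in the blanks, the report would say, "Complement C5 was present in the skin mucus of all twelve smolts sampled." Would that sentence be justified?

The proposed sentence makes a claim about identity, location and the number of positive fish, and each needs to follow from the method.

On identity, three unique peptides matched to isotope-labelled standards provide strong evidence, and their uniqueness excludes related proteins such as C3 and C4. Traces of unlabelled peptide in the standards, or contamination from pads and reagents, could give false positives, but these should also appear in blanks processed alongside. The same blanks address C5 arriving in river water. Peptides cannot distinguish intact C5 from its cleavage products, but a protein inventory ordinarily identifies proteins in exactly this way, and the sentence claims neither integrity nor activity.

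Location needs more scrutiny, because C5 circulates in plasma and targeted mass spectrometry is sensitive. The sampling would have to introduce it from somewhere other than the mucus. Here the skin is undamaged, the pad is laid on briefly without scraping, the gills and vent are avoided, and the filtrates are blood-free. That leaves no credible route for bleeding or discharge to explain clear signals in all twelve fish. Plasma protein that reaches the surface by normal transudation is a real constituent of mucus, so it would not contradict the wording.

A pad might also lift a few epidermal cells, which could leak before filtration. However, gentle contact, cold storage and prompt filtering limit that contribution, and shed cells and their contents are a normal part of skin mucus. C5 is also a secreted protein, so finding it in extracellular fluid needs no special explanation. Cellular carry-over would matter more to a claim about where it was made.

The pad might preferentially collect the watery fraction, and adsorption, filtration or proteolysis might lose protein. These effects would compromise concentrations or negative results, but they cannot create C5 peptides. As for numbers, every fish is tested individually, and the statement extends only to those sampled.

None of these concerns undermines the claim as worded. Given the stated results, the sentence would be justified, and the work can proceed as planned.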